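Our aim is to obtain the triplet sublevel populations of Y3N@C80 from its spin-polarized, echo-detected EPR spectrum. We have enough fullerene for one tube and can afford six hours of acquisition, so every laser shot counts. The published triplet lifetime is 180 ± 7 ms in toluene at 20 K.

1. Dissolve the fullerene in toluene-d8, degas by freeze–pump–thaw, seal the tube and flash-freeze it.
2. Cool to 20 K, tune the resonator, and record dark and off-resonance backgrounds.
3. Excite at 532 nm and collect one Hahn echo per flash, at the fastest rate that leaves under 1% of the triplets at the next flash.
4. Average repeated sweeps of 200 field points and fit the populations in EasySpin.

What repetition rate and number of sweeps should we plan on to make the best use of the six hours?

Leaving under 1% of the triplets takes just over 4.6 lifetimes. Using 187 ms, the upper end of the quoted range, I get 0.86 seconds between flashes, or about 1.15 Hz. A sweep then takes just under three minutes, and six hours holds about 124 sweeps before overhead.

That lifetime belongs to ordinary toluene, though, and the tube will contain toluene-d8. Deuteration helps preserve the echo, but it also lowers the solvent's vibrational frequencies, which can make it less effective at accepting electronic energy. The fullerene has no hydrogens of its own, so the solvent supplies the only nearby carbon-hydrogen vibrations. Decay within the cage may well dominate, leaving little isotope effect. Still, the total rate is only about 5.6 per second, so even a weak solvent contribution could matter, and the 7 ms uncertainty does not cover it.

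If the lifetime were 250 ms, the planned interval would leave about 3% of the triplets, and at 360 ms it would leave 9%. Those survivors would have undergone spin relaxation and unequal sublevel decay, so they could bias the fitted populations. Averaging would preserve that bias, and neither background would reveal it. Oxygen concerns me much less, since the sample is degassed, sealed and frozen.

The same tube can settle the timing without being consumed. I would spend about 15 minutes at 20 K recording the echo against delay after the flash at two strong field positions representing different orientations, with flashes about three seconds apart, or longer if signal persists. I would take the lifetime from the slowest tail, because the early decay can reflect loss of polarization while triplets remain.

My plan would be to set the interval to 4.7 times that measured lifetime and fill the remaining time with sweeps. If 180 ms holds, that means just under 1.2 Hz and about 120 sweeps, while a doubled lifetime means 0.6 Hz and about 60. I think the first outcome is likelier, but I am not sure enough to commit all six hours without that measurement.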